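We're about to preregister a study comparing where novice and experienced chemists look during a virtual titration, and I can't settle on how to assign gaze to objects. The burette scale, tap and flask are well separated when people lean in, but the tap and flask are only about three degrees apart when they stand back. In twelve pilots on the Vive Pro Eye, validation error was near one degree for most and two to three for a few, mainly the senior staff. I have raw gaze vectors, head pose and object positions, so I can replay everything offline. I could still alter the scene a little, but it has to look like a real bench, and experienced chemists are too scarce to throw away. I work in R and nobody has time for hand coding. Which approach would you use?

I would assign fixations probabilistically, using each person's validation error. With simple ray hits, your senior staff's poorer tracking could masquerade as an expertise effect.

In R, detect fixations from gaze in world coordinates, allowing for head movement. Centre a Gaussian on each, scaled to that person's error, and weight objects by its average density over their angular outlines from the current head position. Include an "elsewhere" category, normalise the weights and split the fixation's duration accordingly. Compare dwell proportions with a mixed model, such as ordered beta regression in glmmTMB.

No method reliably separates objects three degrees apart with three degrees of error. I would therefore preregister scale versus tap and flask combined as primary, and tap versus flask as secondary. If that distinction is your main hypothesis, shorten the standing distance or widen the gap, aiming for six degrees. Restricting analysis to leaning in is a weaker fallback, since posture may reflect expertise.

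Assigning each fixation to the nearest object within about three degrees is simpler and makes a good sensitivity check. Validate at bench positions before and after each block, recalibrating above two degrees rather than excluding anyone. If your senior staff wear glasses, check for fog and fold the headset's bottom rubber flaps down during fitting, since frames can push them over the tracker's illuminators. This may help, but expect some extra error with glasses when you revalidate.

Before registering, add offsets of two to three degrees to your best pilots and see how large a false group difference appears.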